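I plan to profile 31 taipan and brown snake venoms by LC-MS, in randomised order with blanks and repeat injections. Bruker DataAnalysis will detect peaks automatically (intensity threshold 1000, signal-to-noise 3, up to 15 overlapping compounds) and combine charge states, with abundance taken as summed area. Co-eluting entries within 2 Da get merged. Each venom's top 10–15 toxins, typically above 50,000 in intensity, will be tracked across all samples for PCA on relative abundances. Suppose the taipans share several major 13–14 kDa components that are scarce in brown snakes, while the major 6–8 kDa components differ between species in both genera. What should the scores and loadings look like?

If I imagine this PCA turning out wrong despite clean blanks and tight repeats, I have to look for an error that recurs faithfully in every injection. Automated peak processing fits, since the software could consistently miss a toxin, split its charge states between entries or integrate only part of a broad peak.

How large would that error need to be? The selected toxins typically sit at least fifty times above the intensity threshold, so missed peaks should mostly be traces in other venoms, and replacing a trace with zero hardly moves a PCA of relative abundances. Integration errors of roughly tens of percent would nudge individual points. Erasing or inventing the genus contrast would take severalfold errors across several major components, which seems unlikely. A look at a few extracted ion chromatograms for the largest loadings would expose anything that gross.

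The 2 Da merge is also invisible to the controls, and it could combine distinct isoforms. But they would have to both co-elute and nearly match in mass. An occasional merger would blur some species detail without confusing a 7 kDa toxin with a 14 kDa one.

I therefore expect the mean-centred scores to separate taipans from brown snakes, most likely along PC1. The shared 13–14 kDa components, probably phospholipases A2 or their subunits, should load strongly together towards the taipans. The 6–8 kDa components abundant in brown snakes should point the other way, partly because relative abundances must sum to one. PC2 and later components should separate species within each genus, with individual 6–8 kDa components, probably three-finger toxins and Kunitz-type peptides, pointing towards the species rich in them. These small toxins should fan out across the loadings plot, and a taipan dominated by one could sit well away from its relatives. Repeat injections should lie close together.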